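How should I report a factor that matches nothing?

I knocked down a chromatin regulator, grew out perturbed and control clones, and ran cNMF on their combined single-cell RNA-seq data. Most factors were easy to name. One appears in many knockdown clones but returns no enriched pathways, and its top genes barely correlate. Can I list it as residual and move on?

Best answer: Such data can arise when each cell derepresses a different subset of genes. NMF pools those genes into one factor, although the cells using it barely resemble one another. Dropping it could discard your commonest response, so test it first.

Take its top 20 genes and the top 5% of cells with nonzero usage. Sample up to 100 cells 200 times and compute median pairwise cell-cell Pearson correlation. For clones with at least 20 cells, calculate dispersion as median distance to the clone centroid in 30 principal components, then take its Spearman correlation with median usage.

Next, permute each gene independently across cells and refit at the same rank, 30 times. Recompute both statistics for every null factor, keeping the observed dispersions. You are looking for unusually low similarity and an unusually strong positive dispersion correlation.

Check that these survive depth matching and hold among knockdown clones alone, and seek independent support, such as ATAC peak entropy. If everything agrees, report a signature-poor axis of transcriptional variability. If it tracks quality, call it technical. Otherwise, leave it unresolved.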